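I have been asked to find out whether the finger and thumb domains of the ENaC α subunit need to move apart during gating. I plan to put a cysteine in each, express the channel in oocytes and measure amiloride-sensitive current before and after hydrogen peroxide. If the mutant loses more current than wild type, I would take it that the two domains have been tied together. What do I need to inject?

I need both single mutants too. In oocytes, one engineered cysteine can make peroxide inhibit ENaC substantially more, and DTT doesn't restore that current. Exceeding wild type therefore won't establish a bond.

All four constructs get 0.045% peroxide for 3 minutes, a 1-minute wash and fresh 10 mM DTT for 2 minutes. If either single shows extra, DTT-resistant loss, I'll repeat all four in fresh oocytes, starting with 1 µM copper sulfate for 40 seconds. I'll count only inhibition that needs both cysteines, survives washing and reverses with DTT.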